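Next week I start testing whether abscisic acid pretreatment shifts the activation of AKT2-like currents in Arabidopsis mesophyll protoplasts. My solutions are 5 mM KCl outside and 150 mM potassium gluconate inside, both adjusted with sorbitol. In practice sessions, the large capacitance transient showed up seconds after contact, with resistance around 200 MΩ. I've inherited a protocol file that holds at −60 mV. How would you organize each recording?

Keep the command at 0 mV from before contact through settling, and return to it for 20–30 seconds between sweeps. That early transient means you are inside without a gigaseal. At −60 mV, such cells often draw more and more inward current and die. At zero, the current generally shrinks and plateaus within ten minutes. Only one lab's experience supports this, so watch survival in your first session.

Once the cell settles, verify resistance and access with small pulses. Step for one second to voltages from +120 to −160 mV at 20 mV intervals, appending a 30 ms ramp from +70 to −70 mV. Brief hyperpolarization is tolerated. Switch leak subtraction off, because the channels are largely open at your new hold.

Check ramp linearity, convert slopes to conductance per area, and fit against junction-corrected step voltage:

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

This yields background G_b, plateau G_max, gating charge z and the midpoint V½, which you compare between treatments. Also confirm that higher bath K⁺ moves the ramps' crossing point positively.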